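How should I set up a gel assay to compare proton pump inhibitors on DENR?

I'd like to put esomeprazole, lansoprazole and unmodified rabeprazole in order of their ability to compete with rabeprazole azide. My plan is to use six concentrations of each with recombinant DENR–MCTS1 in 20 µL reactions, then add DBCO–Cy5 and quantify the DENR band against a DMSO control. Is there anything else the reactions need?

Best answer: Yes, they need N-ethylmaleimide (NEM), and it can go in with the azide. People normally save it for later so that it won't occupy the target cysteines, but this zinc site labels even in 100 mM NEM.

As written, your DMSO lane will have a faint, broad DENR band, plus signal on MCTS1. You would be measuring decreases from a poor starting point. NEM gives a stronger, tighter DENR band and less partner signal. That comes from looking at gels, so don't count on a particular fold increase. My best guess at the cause is that it stops free thiols from pulling off the disulfide-linked probe.

1. Start with DMSO samples in reductant-free buffer. Add 2 µM azide and at least 1 mM NEM together, and leave them for 10 minutes at room temperature.
2. Alongside, try NEM just before the azide, NEM immediately after labelling, and no NEM. It remains unclear whether getting it in early does more than a quick quench.
3. Make an azide-free twin of each tube. DBCO–Cy5 reacts with free thiols, and these lanes reveal that background.
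4. Add 1 µM dye for 2 hours. Run one gel with no DTT or mercaptoethanol, which would cleave off your label, then scan and stain it.
5. Once you have picked an order, run the drug titrations with equal DMSO and fixed timings. NEM draws zinc out over time, so don't let some tubes sit longer than others.
6. Subtract background, adjust for loading and express each band as a fraction of the DMSO signal. Rank the drugs by the concentration that removes half of it.

For any follow-up in living cells, stick to probe first and NEM second. For these titrations, use early NEM if it wins your pilot on band strength and cleanliness, and otherwise quench as soon as labelling ends.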